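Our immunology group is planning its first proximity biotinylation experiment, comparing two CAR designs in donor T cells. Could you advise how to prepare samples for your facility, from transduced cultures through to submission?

Plan on submitting washed, frozen cell pellets, but confirm the format with the facility before starting, as some prefer washed beads. Use at least three donors, ideally four, each split between both CAR-ligase fusions, a membrane-targeted ligase control and untransduced cells.

Expand the cultures in parallel in normal biotin-containing medium, since deprivation can stress T cells. Check that surface CAR expression, percentage transduced and viability are comparable, sorting if necessary. Confirm that the tagged CARs still respond to antigen. Around 20 to 50 million transduced cells per sample is a reasonable start.

Pilot the labeling, since a short cell-line pulse can fail in expanded T cells. UltraID can need up to 500 µM biotin for hours, though TurboID may differ. Compare no added biotin, 50 and 500 µM for 30 minutes, 2 hours and 16 hours at 37°C. Take the lowest dose and shortest time that give clear biotin-dependent labeling without changing viability or activation.

If stimulating, immobilized antigen avoids contamination with target cell proteins. After labeling, chill, wash three to five times in cold PBS to remove free biotin, then snap-freeze and store at −80°C. Check a small aliquot by streptavidin blot first.

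If submitting beads, lyse in RIPA with protease inhibitors and nuclease, clarify, and bind equal protein amounts to magnetic streptavidin beads. Wash with RIPA, 1 M KCl, 0.1 M sodium carbonate and 2 M urea, then at least three times with 50 mM ammonium bicarbonate, changing tubes to limit detergent carryover. Don't elute.

Send pellets on dry ice or beads promptly on wet ice, with a sheet listing donor, construct, cell count, treatment and buffer, plus the fusion sequences for the database search.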